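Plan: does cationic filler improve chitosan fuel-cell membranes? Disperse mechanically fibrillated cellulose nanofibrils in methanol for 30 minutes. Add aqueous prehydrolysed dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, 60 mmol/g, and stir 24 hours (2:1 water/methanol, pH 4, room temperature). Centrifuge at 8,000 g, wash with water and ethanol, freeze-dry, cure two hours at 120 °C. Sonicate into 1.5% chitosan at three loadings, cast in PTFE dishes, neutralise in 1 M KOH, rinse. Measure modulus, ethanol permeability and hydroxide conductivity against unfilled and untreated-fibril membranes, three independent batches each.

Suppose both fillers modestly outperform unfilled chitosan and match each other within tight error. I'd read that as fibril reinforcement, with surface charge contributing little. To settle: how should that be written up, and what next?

Matching results would tell you about charge only if the two fillers actually differed in charge inside the finished membranes, and nothing in the plan establishes that.

Silane treatment works well on glass and silica because surface silanols form durable siloxane bonds. Cellulose offers carbon-bound hydroxyls, whose Si–O–C links form poorly in water and hydrolyse readily. At pH 4 and room temperature, the silane will mostly be adsorbed, with bonding depending on the later cure. You wash with water and ethanol before that cure, so much of it could leave first. Mechanically fibrillated cellulose also has few anionic groups to retain the cation, unlike oxidised or sulfated grades. Whatever remains then meets 1 M KOH, which attacks both Si–O–C links and siloxane networks.

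The large dose, roughly 30 g of silane per gram of cellulose, does not settle this, because the excess may form micelles and condensed material that either washes away or pellets alongside the fibrils. Aggregation after drying, or the octadecyl chains offsetting a conductivity gain, could also hide a charge effect. However, I would expect those to shift modulus or permeability too. A tight match across three properties and three loadings is more simply explained by two nearly identical fillers. Masking by chitosan's own charge is unlikely, since it is largely deprotonated after neutralisation.

I would write that fibril addition modestly improved the membranes and that this treatment gave no detectable further benefit, leaving the role of charge unresolved. Next, before casting more, check whether the modification survives: measure silicon and nitrogen content and zeta potential on untreated fibrils, cured fibrils, and cured fibrils taken through the same acidic sonication, KOH and rinsing without chitosan. Retained positive charge would make your reading defensible, whereas its absence would mean charge was never tested. I am confident the inference is premature, and moderately confident that poor silane retention would explain the match.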